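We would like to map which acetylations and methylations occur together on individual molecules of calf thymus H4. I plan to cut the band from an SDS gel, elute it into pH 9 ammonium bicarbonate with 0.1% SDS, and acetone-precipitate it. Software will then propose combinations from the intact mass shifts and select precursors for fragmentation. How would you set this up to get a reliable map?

Fix the cleanup before configuring the search. Calf histones dissolved in that buffer acquire +98 Da satellites on acetone precipitation, and two acetyls plus one methyl also add a nominal 98 Da. Your software could mistake one for the other. Acetone also hides H1 while favoring H4, so a strong H4 signal is no reassurance. The evidence is slight, and the effect remains unconfirmed in actual gel eluates.

Trichloroacetic acid (TCA) works on eluates, returning roughly half or more of the protein after extraction and precipitation. Mix 33 µL of 100% (w/v) TCA dropwise into 100 µL, hold on ice for 30 minutes, and pellet (10 minutes, 10,000 g, 4°C). Wash twice in 500 µL of ice-cold acetone (5 minutes, 16,000 g, 4°C), air-dry and redissolve.

To keep your original method, first run an H1-containing eluate both ways, comparing recovery by gel and satellites by intact mass. Satellites in both would send you to shared reagents, including the wash. Unless acetone comes through clean, map your modifications on TCA-precipitated H4.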